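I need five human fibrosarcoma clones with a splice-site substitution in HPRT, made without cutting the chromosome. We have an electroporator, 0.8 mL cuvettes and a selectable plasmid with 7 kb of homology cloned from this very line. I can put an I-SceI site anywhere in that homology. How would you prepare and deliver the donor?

People often fret over mismatches between donor and target, but your homology comes from the same cells.

The real choice is when to create ends that are useful only at the destination. A reactive intermediate made early has to survive the trip, whereas one made on site does not. Digesting in the tube would send your donor in exposed, perhaps to degradation, and you could spend the entire screen on random integrants.

Although the mechanism is unsettled and the evidence comes from one fibrosarcoma line, cleavage inside the cell gives nearly three times the colonies per viable cell, and is the route known to yield targeted clones there.

Put the site about 1 kb from your substitution, with homology on either side, because closer edits seem to be lost more often. Mix 10 micrograms of circular donor with about 13 micrograms of nuclear-localized I-SceI plasmid per cuvette. Assuming one targeted clone per thousand colonies and retention in half, five edited clones require 10,000 colonies. That means about 100 dishes of 100,000 viable cells, a figure to refine with a pilot. Check both junctions, counterselect for backbone loss, and sequence the edit.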